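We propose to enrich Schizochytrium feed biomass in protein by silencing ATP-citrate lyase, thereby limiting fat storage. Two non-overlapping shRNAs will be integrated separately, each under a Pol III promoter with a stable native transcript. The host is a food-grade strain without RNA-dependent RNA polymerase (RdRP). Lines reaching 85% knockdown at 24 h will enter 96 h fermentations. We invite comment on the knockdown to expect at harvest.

Off-target silencing is the customary objection, and the two separate hairpins provide a reasonable control for it. My concern is that lines qualify early in a treatment but must perform after days of it. Prolonged pressure on a biological system frequently achieves less than recent pressure. An inhibitor of acidification, for example, can sharply reduce virus yield when newly added to infected cells, yet barely alter it when present throughout, possibly because the cells compensate.

The constitutive hairpin is the inhibitor that is always present. If the authors budget on 85%, they will underestimate lyase expression late in the run, when fat is chiefly stored, and probably overestimate the protein fraction.

They should expect less, because fading is known in this host even with promoters whose native transcripts stay flat. The mechanism need not resemble the drug's, and may be the absence of an RdRP to reinforce silencing. Introducing one raises 96 h knockdown by about 20%, so a working estimate is 65% if that gain is subtracted as points, or 71% if the early value is divided by 1.2. The direction is firmer than the size, and some constructs lose little.

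Please state 65–71% as provisional, and recalculate the feed composition across 50–80%. If the project's case fails anywhere in that interval, add transcript measurements at 60 and 96 h, comparing each hairpin with and without fission yeast RdRP.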